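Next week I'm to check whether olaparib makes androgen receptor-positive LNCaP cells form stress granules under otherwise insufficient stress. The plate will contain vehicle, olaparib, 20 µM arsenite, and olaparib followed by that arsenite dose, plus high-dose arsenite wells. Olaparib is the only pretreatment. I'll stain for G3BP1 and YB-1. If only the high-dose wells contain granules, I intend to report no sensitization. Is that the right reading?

I should think about when an apparently negative granule assay misleads in these cells. That happens when the question is whether androgen receptor knockdown slows assembly under an antagonist plus mild arsenite. The knockdown cells lag at 30 and 60 minutes, but the groups look alike by 75 minutes or above about 100 µM arsenite. For that job I would need an early time course and an independent siRNA.

My pretreatment, though, is olaparib, and I am not comparing knockdowns. Sensitization comes from inhibiting the androgen receptor pathway, and general drug toxicity does not produce it. It is absent when olaparib or docetaxel replaces the antagonist. Empty combination wells are therefore what I should expect, even though the cells have the receptor.

The plate already covers what I need. The mild dose leaves room to see an increase, and the high-dose wells will show that the cells can make granules and that my staining detects them. I'll run it as written. If only those wells are positive, I'll report that olaparib did not sensitize the cells.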